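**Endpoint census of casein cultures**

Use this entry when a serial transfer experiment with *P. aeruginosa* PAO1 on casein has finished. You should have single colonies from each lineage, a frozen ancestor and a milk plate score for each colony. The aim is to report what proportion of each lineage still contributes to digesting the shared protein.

1. Treat halos as provisional, because rpoS mutants clear milk while cheating on secreted aminopeptidase. They can form a quarter of a lineage.
2. Patch everything onto ammonium-free M9 with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, since these mutants generally cannot grow with that nitrogen source.
3. Read after 24 hours at 37°C against wild-type and rpoS controls. Score marginal growth as negative to avoid overcounting cooperators.
4. Verify every class, including cooperators, on casein alone and in competition, because this lightly validated screen can miss partial mutants.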